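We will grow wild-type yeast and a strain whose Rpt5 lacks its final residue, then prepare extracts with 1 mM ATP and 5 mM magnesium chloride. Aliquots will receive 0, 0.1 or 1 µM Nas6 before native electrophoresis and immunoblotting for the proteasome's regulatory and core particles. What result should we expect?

The draft relies on a tiny edit to disable a contact. Such edits mislead when enough function survives to satisfy the assay. An overexpressed "uncoupled" β2 adrenergic receptor, for example, still triggers calcium signals, probably because amplification magnifies what remains.

In proteasomes, that concern applies to Rpt2, which looks unaffected after losing one residue and responds to Nas6, modestly, only when its whole three-residue docking motif is deleted. This draft uses Rpt5, however, where losing the last residue is sufficient to confer sensitivity. Expect Nas6 to dissociate the mutant's proteasomes and spare wild type, and proceed as written.

1. Keep the single-residue Rpt5 deletion.
2. Treat both extracts with the planned Nas6 series in the ATP buffer.
3. Score loss of doubly capped proteasomes together with gain of free regulatory particle, against each strain's untreated aliquot.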